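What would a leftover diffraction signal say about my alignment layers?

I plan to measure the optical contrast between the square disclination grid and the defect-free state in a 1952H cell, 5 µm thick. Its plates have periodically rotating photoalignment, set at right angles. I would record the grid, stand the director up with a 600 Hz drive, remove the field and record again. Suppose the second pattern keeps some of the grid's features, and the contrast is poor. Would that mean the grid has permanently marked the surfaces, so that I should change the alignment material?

That result would not establish surface damage. In these cells, a fixed drive below the crossover can leave a partly restored grid once the field is off. Your second measurement could therefore contain both states, and would not give the contrast you want. The grid probably comes back because an energy barrier protects it and some of its structure survives while the bulk reorients.

Prepare the second state this way:

1. Find the crossover at your working temperature. For 1952H it is 1.74 kHz at 20 °C. Leave room on both sides for drift and heating by the drive.
2. Sweep downward through it at constant amplitude, from 5 kHz to 1 kHz at 8 Vrms for this mixture.
3. Hold below the crossover, then switch off. Allow tens of seconds for switching.
4. Let the cell relax at zero field and examine the area your beam will cross. Look without polarizers too, because the lines can be faint between crossed ones.
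5. Expect a stable texture that is largely free of disclinations, though a few can remain. Don't count its dark, winding bands between crossed polarizers as disclinations.
6. If patches of grid persist, verify that the sweep crossed the crossover. A slower sweep or a higher voltage is then the first thing to try.

Copy that whole path before changing any part of it. Strong director fluctuations near the crossover probably help break the lines, but the sweep also brings drive above crossover, a gradual change and possibly more time under field. Don't assume that turning up the 600 Hz amplitude would be a reliable substitute.

To learn whether your cell needs the sweep, rewrite the same grid and compare both resets repeatedly at equal voltage and total time. For now, keep your alignment material, and calculate the contrast from an area that you have swept and verified with the field off.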